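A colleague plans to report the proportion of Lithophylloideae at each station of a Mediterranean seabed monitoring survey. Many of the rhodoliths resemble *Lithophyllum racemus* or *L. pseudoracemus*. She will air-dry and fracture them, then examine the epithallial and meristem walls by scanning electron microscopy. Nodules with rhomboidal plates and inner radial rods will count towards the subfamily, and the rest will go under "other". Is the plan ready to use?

Before putting an unclear nodule under "other", try its hypothallus, the basal tissue. In these two species, regular rhomboids there coexist with irregular crystallites in the perithallus and often the epithallus, so the plan could undercount the subfamily. The extra look isn't proven to improve assignments, and findings vary among laboratories. She should therefore image all three tissues in a few identified nodules, keeping fracture and magnification constant, and compare how often rhomboids are clear with labels concealed. Approve the plan with those additions, and keep accepting clear surface rhomboids.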